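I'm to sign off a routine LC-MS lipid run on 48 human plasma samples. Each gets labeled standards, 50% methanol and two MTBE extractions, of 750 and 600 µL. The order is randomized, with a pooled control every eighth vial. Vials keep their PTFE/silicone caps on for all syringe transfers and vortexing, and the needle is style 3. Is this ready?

The caps stay on, so their inner surface gets punctured and then drenched. I can't call a composite inert on the strength of a film that the method destroys, because solvent will get at the remainder.

Here that means MTBE reaching silicone through fractured PTFE. Every extract would carry strong polysiloxane peaks that could obscure weak lipids, and the pooled controls might agree nicely while sharing the fault.

It needs two changes before I sign. I'll substitute solid PTFE discs, for a reduction in polysiloxanes of about a hundredfold or better. The blunt style 3 needle can core those, so I'll install a conical side-port style 5. Their failure to reseal is acceptable with prompt processing and a 4°C tray. I'll release the samples once a blank, pierced and vortexed exactly like them, shows a low siloxane background and no debris.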